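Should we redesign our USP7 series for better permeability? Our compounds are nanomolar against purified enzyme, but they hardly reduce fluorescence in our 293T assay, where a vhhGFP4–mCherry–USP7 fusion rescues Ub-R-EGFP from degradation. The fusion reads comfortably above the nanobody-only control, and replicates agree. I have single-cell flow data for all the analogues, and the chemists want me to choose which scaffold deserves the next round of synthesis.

Hold off on synthesis, because these data could look the same with perfectly permeable compounds. Unmodified vhhGFP4 binds so tightly that even catalytically dead USP7 fused to it stabilizes the reporter almost fully. Your nanobody-only control misses much of that effect, and subtracting the true background would leave almost no window. You need a weaker tether.

1. Make the R35Q nanobody, keeping the order nanobody, mCherry, enzyme. Numbering schemes differ, so find the arginine immediately preceding the conserved framework 2 tryptophan. This is the decisive change. Expect to sacrifice about half the active fusion's rescue activity while removing most background.

2. Prepare active, dead and enzyme-free versions, plus untethered enzyme for comparison. Keep E103Q as an alternative. The double mutant loses useful recruitment, whereas S33A and Y37A do too little.

3. Account for expression by sorting transfected-cell data into logarithmic mCherry bins. Fit mean EGFP against mean mCherry with a four-parameter logistic curve. Interpolate M, the mCherry level at which EGFP crosses a threshold set from untransfected cells. Relative activity equals M(reference)/M(test).

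4. Select the variant that best distinguishes active from dead while staying bright. A bright dead fusion calls for weaker binding. An active fusion resembling untethered enzyme means you have gone too far. Verify that FT671 lowers EGFP.

5. Generate stable pools and expose them to compound dilutions for 16–24 hours. Fit EGFP relative to untreated cells to obtain IC50 values.

6. Counterscreen against another tethered deubiquitinase, such as USP28, to flag nonspecific dimming.

Choose your scaffold from those curves. Cellular potency may still be hundreds of times weaker than biochemical potency, and the ranking may change. That would be the time to measure permeability directly.

This approach rests on truncated enzymes in 293T cells, so recheck active against dead if yours is full length. The reporter also depends on K48-linked chains and bypasses natural substrate recognition, so confirm your lead on an endogenous substrate.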